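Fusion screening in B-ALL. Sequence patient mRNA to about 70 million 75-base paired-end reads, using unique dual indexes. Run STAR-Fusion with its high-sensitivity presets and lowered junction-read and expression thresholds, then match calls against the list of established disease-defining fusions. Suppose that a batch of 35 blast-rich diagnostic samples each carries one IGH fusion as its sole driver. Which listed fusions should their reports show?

Relaxed thresholds will lengthen the raw call list with read-through transcripts, mismapped reads and chance ligation products. Could these become false driver calls? They would have to join the exact partners of a listed fusion, which scattered artefacts rarely do. Unique dual indexes largely remove index hopping, and these samples have no non-IGH drivers to pass between them anyway. Lower thresholds also retain well-supported calls, so genuine non-IGH fusions would remain detectable. High blast content and 70 million reads favour detection, although an occasional IGH rearrangement yields too little mappable chimeric RNA. Nearly all reports should therefore show the patient's own IGH fusion, such as IGH::CRLF2 or IGH::DUX4, and no other listed fusion.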